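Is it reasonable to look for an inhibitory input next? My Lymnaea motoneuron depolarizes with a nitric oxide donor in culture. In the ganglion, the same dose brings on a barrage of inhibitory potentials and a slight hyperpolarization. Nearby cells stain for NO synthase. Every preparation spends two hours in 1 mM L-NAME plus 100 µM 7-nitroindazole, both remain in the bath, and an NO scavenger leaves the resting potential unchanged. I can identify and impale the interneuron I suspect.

Yes, go after the interneuron. A donor can fail in tissue because the tissue's own NO has already saturated the response, and stained neighbors would ordinarily make that the first thing to test. However, you are already blocking synthesis, and the unchanged potential with the scavenger agrees that there is no standing NO signal.

Record from both cells and confirm that interneuron spikes produce inhibitory potentials in the motoneuron. Then apply the donor with the interneuron either free to fire or hyperpolarized into silence. Vary the order and wash between applications. Measure the motoneuron's potential between spikes at the same times in each run, subtracting its value before the donor.

If silencing the interneuron uncovers a depolarization, that input was opposing the direct effect. You do need this comparison, since more synaptic events alone do not establish what moved the baseline. Silencing one cell is also cleaner than using cadmium or low calcium, which can shut down the calcium-activated potassium channels that NO may act through.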